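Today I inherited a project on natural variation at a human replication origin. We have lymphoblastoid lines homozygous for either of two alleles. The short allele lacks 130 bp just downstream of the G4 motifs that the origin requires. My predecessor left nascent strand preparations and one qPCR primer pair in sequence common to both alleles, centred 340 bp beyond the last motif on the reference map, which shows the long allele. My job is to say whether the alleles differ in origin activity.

That map only describes the long allele. On the short one, the same primers sit at 340 − 130 = 210 bp. I would be sampling different parts of the nascent strand peak and could mistake position for a genetic effect. Kilobase strands do not protect me, since a displacement of this order may change signal about twofold. That figure is too weakly supported to use as a correction.

So I need a second pair, 130 bp further downstream, for the short allele. Counting along the G-rich strand from the last motif's 3′ end, both midpoints will then be at 340 bp, give or take 20.

I will calibrate the pairs on each line's genomic DNA, normalise to a strong origin elsewhere in the same preparation with copy number considered, and take background about 5 kb off. Then I will run both pairs and a third, more distal one on at least two independent lines per allele, plotting against motif distance. I will believe a difference that persists at several matched distances. If the peak relocates or broadens, I will report the profiles without a single-point ranking.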